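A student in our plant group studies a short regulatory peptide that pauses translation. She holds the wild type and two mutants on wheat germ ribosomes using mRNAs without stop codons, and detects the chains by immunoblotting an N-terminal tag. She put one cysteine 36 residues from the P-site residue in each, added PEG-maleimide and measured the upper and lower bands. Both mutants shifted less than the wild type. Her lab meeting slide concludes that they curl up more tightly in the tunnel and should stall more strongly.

A shifted band forms when the bulky reagent reaches a cysteine and attaches. The tunnel hinders this, but even cysteines outside it label only partly, up to a plateau that differs between constructs. Shielding by external structure is one untested explanation. An extended chain can plateau at about half the level of a compact one, so her ranking could be reversed. Her present blot establishes accessibility alone, and I recommend the following work.

1. Give each construct single cysteines about 20, 25, 30, 35, 40 and 45 residues from the P-site residue. Add positions until both a protected floor and an exposed plateau appear.

2. Label isolated complexes identically, for example with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Quench, precipitate the peptidyl-tRNA and blot it. Calculate f = shifted/(shifted + unshifted) after subtracting background.

3. Divide f by that construct's own plateau and record the interval where the ratio crosses one half. This step matters most, because it separates tunnel protection from a generally low ceiling.

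4. Rank the constructs by those boundaries. More protected residues means greater compaction.

5. Run compact and extended references, since boundaries from one bacterial peptide may not apply to plants. A compaction-blocking proline can supply the extended reference. Check that the complete peptide has the same boundary on her truncated mRNA as when naturally stalled. As a rough geometric check, a 100 Å tunnel holds about 28 extended residues, or 34 if ten are helical.

6. Release the chains with RNase and confirm that protected cysteines become reactive. Even then, fewer than half may label.

7. Measure stalling separately, on mRNA that allows translation to proceed, because extended chains can still arrest.

She should also drop the claim about curling, since these measurements cannot distinguish a tight local helix from diffuse compaction.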